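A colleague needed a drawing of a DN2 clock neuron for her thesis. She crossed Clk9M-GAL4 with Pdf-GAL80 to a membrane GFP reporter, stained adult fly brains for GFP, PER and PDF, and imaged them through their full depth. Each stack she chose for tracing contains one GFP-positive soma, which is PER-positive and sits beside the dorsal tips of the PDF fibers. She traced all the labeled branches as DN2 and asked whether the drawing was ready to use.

Her assignment is sound, and she can use the ordinary tracing.

Trouble arises with GAL80 when someone predicts the labeled cells from the genotype and assumes that every group expressing the promoter's gene has gone dark. Whole groups can escape repression. With Clk206-GAL4 and cry-GAL80, for example, s-LNvs and DN1as stay labeled beside the DN2s, and their arbors must be accounted for before any remaining branch is credited to a DN2.

Here, each counterstained, full-depth stack holds a single labeled soma, and its position and PER staining identify it as a DN2. The absence of reporter from the other cells has been observed in the very brains she traced. There is no neighboring arbor to subtract, and she needs no additional cross to decide who owns these fibers.

She can finish the figure in the usual way:

1. Start at the soma and follow the primary neurite through consecutive optical sections, since a flattened projection can make crossing branches appear joined.

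2. Follow each connected branch to its last visible point. The main branches to expect are one across the dorsal midline and one running forward around the superior lateral protocerebrum toward the anterior optic tubercle.

3. Distinguish clear endings from places where the signal fades, and draw nothing beyond the visible label.

4. Compare the chosen brains and select a representative cell, noting any branches that vary.

5. Add the brain outline, the PDF tract as a landmark and a scale bar. Give the genotype and antibodies in the legend, and state that the traced brains each contained one labeled soma.

That last statement matters because this driver combination sometimes labels DN1as in other specimens. It did not in these, so the arbor can be presented as that of a single DN2.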